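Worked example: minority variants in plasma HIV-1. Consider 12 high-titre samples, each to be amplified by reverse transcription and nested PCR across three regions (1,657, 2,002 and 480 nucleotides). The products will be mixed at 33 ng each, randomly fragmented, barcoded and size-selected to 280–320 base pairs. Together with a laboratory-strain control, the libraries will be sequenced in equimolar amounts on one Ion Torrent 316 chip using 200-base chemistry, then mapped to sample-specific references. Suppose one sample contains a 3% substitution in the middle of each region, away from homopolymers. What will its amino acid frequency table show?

Your variant starts as three in every hundred viral genomes, and its first chance to go missing is when RNA becomes amplifiable cDNA. If only a few dozen templates got through, it could vanish or be badly misrepresented. High-titre plasma should supply hundreds to thousands even for the longer regions, and 1,000 templates would give roughly 3% with a standard deviation of half a percentage point. Nested PCR then copies both forms about equally, since a central substitution does not touch the primer sites, unless it happens to be linked to a primer mismatch.

Next come pooling, fragmentation and size selection. Equal masses give the 480-nucleotide product about three to four times as many molecules as the longer ones, but short products can fragment less efficiently, and much of the DNA is discarded outside your size window. Those losses change coverage without distinguishing variant from majority molecules. Reads may also stop before a fragment's far end, but random breakpoints and reading from either direction keep the middle of each region covered. A 316 chip yielding roughly two million reads gives about 150,000 per library, or several thousand per position on average. Even a tenfold local shortfall would leave around twenty variant reads.

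Finally, the reads must be called and mapped. Ion Torrent errors are mainly insertions and deletions at homopolymers, which your sites avoid. Substitution background is usually well below 1%, and your laboratory strain will help show it. A single mismatch against a sample-specific reference will not prevent mapping.

Assuming each substitution changes the encoded residue, your table should show about 97% consensus amino acid and 3% variant at all three positions, plausibly 2–4% in practice. Depth will differ between regions, and other positions will carry low-level noise and any natural variation, but all three substitutions should stand out.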